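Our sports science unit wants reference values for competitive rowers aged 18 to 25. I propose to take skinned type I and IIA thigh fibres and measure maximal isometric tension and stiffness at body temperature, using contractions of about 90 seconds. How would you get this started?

Merely heating your usual preparation risks IIA deterioration. In healthy older adults' vastus lateralis, both types withstand roughly three minutes of maximal isometric activation at 37°C with glutaraldehyde-fixed ends, a first activation at 15°C and oscillations of 0.05% of length. Copy that protocol completely.

Because your donors are young, pilot about 20 IIA fibres, typing failures and survivors by SDS-PAGE. Count poor curve fits or tension losses above 10% as failures, and expect about one if the tolerance carries over. Three or more means reviewing your preparation. With two or fewer, proceed at 37°C.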